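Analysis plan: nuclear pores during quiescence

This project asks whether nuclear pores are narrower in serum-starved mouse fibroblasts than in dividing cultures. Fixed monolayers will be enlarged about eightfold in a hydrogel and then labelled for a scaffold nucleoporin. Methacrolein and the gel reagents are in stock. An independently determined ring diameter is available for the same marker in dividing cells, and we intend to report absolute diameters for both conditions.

Limit anchoring to 7–10 minutes, and verify that the pores expand as much as the gel before converting any measurement. The hour or more customary with other anchors is a poor default for methacrolein, which can restrain dense assemblies while the gel swells normally. Centrioles end up about a third smaller after three hours. The timing evidence is thin and comes from centrioles, so our plan includes calibration on pores.

1. We will expose each coverslip to 0.1% (v/v) methacrolein at 37 °C for 9 minutes, before and apart from gelation. Starts will be staggered to keep exposures equal.
2. We will aspirate immediately and give three 5-minute washes in PBS.
3. Gels will set for 1 hour at 37 °C from PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS, and 0.15% TEMED.
4. Denaturation will run for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
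5. Gels will be washed, expanded, labelled, and expanded again. The gel factor, G, will be final width divided by cast width.
6. We will size at least 20 face-on pores from dividing cells. The local factor, L, will be their mean diameter divided by the independent native diameter. We will also inspect labelling for unexpected gaps and, where a concentric marker is available, check that the diameter ratio is preserved.
7. If L and G disagree, we will test anchoring for 3, 7, 10, and 20 minutes before altering denaturation. Agreement with G will decide the choice, even if another condition yields larger rings.

After validation, native diameters will be calculated as expanded diameter / G and compared between starved and dividing cultures. A change of fixative or sodium acrylate batch will require fresh calibration.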